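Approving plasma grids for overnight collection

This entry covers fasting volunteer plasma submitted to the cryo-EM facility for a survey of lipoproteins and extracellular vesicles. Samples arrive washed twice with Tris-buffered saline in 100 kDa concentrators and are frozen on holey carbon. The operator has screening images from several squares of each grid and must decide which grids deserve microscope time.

1. Accept a granular background, because washed retentate still contains substantial protein.
2. Approve thin vitreous ice showing filled 30–80 nm spheres, because VLDL remains discernible.
3. Log 18–25 nm candidates as putative LDL. Never require distinct LDL, since overlapping protein obscures it despite its abundance.
4. Do not require vesicles, because small ones appear only occasionally.
5. For clearer VLDL and vesicles, request size exclusion on a 35 nm column, which removes the background. It also depletes LDL, so send LDL sizing requests for separate isolation or NMR.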